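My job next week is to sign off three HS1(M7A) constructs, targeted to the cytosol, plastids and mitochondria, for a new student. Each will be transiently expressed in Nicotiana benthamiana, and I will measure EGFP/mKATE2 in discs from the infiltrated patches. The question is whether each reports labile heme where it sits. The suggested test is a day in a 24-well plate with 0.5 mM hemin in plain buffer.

What would I conclude if all three stayed flat? Very little, since working HS1(M7A) does not detectably respond to that bath without surfactant, even in the cytosol. Perhaps little hemin enters, or perhaps it enters and escapes detection, but neither idea has been tested. I could not blame the constructs or the organelle membranes.

I need the cells to change their own heme. Feeding 5-aminolevulinic acid (ALA) raises it in all three compartments, and gabaculine lowers it. For each construct I will set up 1 mM ALA in 20 mM Tris, pH 7.4, kept dark, and 250 µM gabaculine in PBS, each for 24 hours beside its buffer. I expect ALA to push the ratio down and gabaculine to push it up.

Since hemin behaves differently from lab to lab, I will also try it on age-matched cytosolic discs during the same dark incubation. That needs a vehicle well and a quick hemin dip, as surface pigment absorbs light. I will rinse and avoid wounded margins when imaging. Hemin counts only if it repeatedly reads below both controls.

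If nothing responds, I will troubleshoot. Constructs that move both ways get signed off.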